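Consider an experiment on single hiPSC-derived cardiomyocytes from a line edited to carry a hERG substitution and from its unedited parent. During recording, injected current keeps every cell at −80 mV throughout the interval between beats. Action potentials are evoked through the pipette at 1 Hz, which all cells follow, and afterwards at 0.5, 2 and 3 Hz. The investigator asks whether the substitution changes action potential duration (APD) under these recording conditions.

The ordinary comparison at a matched pacing rate is correct here. It can mislead in freely beating preparations, where genotypes may drift to different voltages late in diastole. A stimulus that arrives ahead of the drift probably removes part of the APD difference, and spontaneous beats then need their own analysis. In this experiment, diastole is fixed at −80 mV. Both lines start from the same voltage whenever the pulse arrives, and there is no spontaneous rhythm to analyse.

1. Specify APD90 at 1 Hz as the primary endpoint. Every cell followed this rate, so capture has not biased the sample.
2. Confirm that stimulation was consistent between lines. Pulses of 3 ms at 1.2–1.3 times threshold are suitable.
3. Find the part of each train where APD has settled, usually after about a minute, and average at least ten consecutive beats.
4. Measure APD20, APD50, APD90, amplitude and maximum upstroke velocity, keeping the stimulus artefact out of the upstroke measurement. List the pre-stimulus voltage and injected current as routine quality checks.
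5. Estimate the difference in mean APD90 with a confidence interval. Account for differentiation batch, because cells from the same batch tend to resemble one another. No rate correction is required, as cycle length is identical.
6. Present the other frequencies as secondary results, each with the fraction of cells captured. Cells with long action potentials may fail at 2 or 3 Hz, in which case the means describe only those that kept up.

State the conclusion together with its conditions. A longer APD90 in the edited line indicates delayed repolarisation from −80 mV at 1 Hz, and an independent clone would help to attribute it to the substitution. A narrow interval around zero indicates little or no effect under those conditions. Either outcome answers the investigator's question from the paced recordings already in hand.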